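Can simply moving cells change what they seem capable of? BeHAPe cells, a line used for electrical recording, blister when pipetted hard or resuspended in fresh medium, and electrodes then seal poorly. Their fragility probably comes from a stray mutation, but cells of many kinds carry the marks of preparation into an experiment.

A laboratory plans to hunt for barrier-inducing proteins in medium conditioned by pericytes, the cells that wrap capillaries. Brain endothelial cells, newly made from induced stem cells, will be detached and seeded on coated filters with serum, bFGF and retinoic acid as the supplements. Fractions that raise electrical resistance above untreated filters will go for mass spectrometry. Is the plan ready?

These cells also face a test just after a transfer. Detachment is their rough pipetting, and poor spreading is their blistering. In this system resistance can fall by half while the sheet looks complete, and pericytes or their conditioned medium restore it. Months could go into purifying an "inducer" that merely repairs plating damage.

The established protection here is chemical. Add 10 µM Y-27632, the ROCK inhibitor often saved for thawing, when seeding fresh cells too. Wash it out of both compartments after 24 hours, and fractionate only if whole conditioned medium still lifts resistance above this sturdier control.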